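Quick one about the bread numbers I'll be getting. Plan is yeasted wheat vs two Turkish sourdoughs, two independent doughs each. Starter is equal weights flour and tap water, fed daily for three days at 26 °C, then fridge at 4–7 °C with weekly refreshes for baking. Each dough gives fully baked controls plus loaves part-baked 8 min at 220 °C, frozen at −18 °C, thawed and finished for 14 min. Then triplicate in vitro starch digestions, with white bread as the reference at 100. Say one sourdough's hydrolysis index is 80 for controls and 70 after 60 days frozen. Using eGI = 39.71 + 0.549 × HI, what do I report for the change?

The equation gives 39.71 + 0.549 × 80 = 83.6 for the controls and 39.71 + 0.549 × 70 = 78.1 for the frozen loaves. Because of the intercept, the 12.5% fall in hydrolysis index becomes a smaller proportional fall in eGI.

One risk is crediting the whole change to storage time. The treated loaves were also part-baked, thawed and rebaked, and those steps can affect starch digestibility. That doesn't weaken the comparison between the two processes, but isolating the 60 days would need a part-baked loaf frozen only briefly. Starter drift between bakes is much less of a concern, since each dough supplies its own controls.

I'd report that estimated GI fell from 83.6 to 78.1, a decrease of 5.5 points or about 6.6%, in bread that was part-baked, frozen for 60 days and finished, compared with fully baked controls. State that these are in vitro estimates using white bread as the reference (HI = 100), so the usual glucose-based GI categories shouldn't be applied directly. Average the triplicate digestions within each dough and show the change for both doughs, giving n = 2.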